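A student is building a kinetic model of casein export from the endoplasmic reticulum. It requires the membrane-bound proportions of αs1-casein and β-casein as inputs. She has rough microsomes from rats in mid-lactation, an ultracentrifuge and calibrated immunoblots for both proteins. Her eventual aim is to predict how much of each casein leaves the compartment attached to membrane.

**1. Most people would first measure what resists carbonate at pH 11.2. How would that affect the model?**

It would inflate the bound pools and could create a false one for β-casein. Some luminal protein survives carbonate despite saponin, DTT and 1 M KCl. Flotation cannot rescue the estimate, because part of this residue floats too.

**2. How should she obtain her inputs?**

She should permeabilise the microsomes while dissociating their casein micelles. This takes 30 minutes at 4°C in 0.1% saponin, 0.3% Tween 20, 20 mM EDTA, 5 mM DTT, 150 mM NaCl and 25 mM HEPES-KOH pH 7.4, plus protease inhibitors. After an hour at 110,000 g and a wash, she divides the pellet signal by the total recovered, correcting for loading. Roughly a fifth or slightly less of the αs1-casein should stay, with essentially no β-casein.

**3. What must she verify before modelling?**

Evidence that this outperforms carbonate is qualitative. She should confirm that soluble protein disulfide isomerase is released and that retained casein floats with calnexin. Her values may still omit weak binding present in cells.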